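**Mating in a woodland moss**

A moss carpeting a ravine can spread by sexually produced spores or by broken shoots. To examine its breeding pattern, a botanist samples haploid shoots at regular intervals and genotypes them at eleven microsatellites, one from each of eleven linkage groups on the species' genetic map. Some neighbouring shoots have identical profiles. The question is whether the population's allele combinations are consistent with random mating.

Alleles at unlinked loci tend toward independence under random mating, whereas alleles at overlapping or adjacent markers stay together under any breeding system. A panel of unknown positions can therefore give a false signal of clonality, and any markers found to share a site must be reduced to one. Here, each marker belongs to a separate linkage group. The panel needs no pruning, and all eleven markers enter the analysis.

The botanist assigns multilocus genotypes and confirms that the genotype accumulation curve reaches a plateau. She then calculates the standardized index of association, r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), summing over pairs of loci and using the distances between shoots at each locus. In poppr, `ia` with `sample = 999` supplies both the index and its permutation test. She runs it on all shoots and again on one shoot per genotype, basing her conclusion on the second run.

A significantly positive value is evidence against random mating in the sampled population. Since mixed lineages can also produce it, any distinct lineages should be tested separately where numbers permit.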